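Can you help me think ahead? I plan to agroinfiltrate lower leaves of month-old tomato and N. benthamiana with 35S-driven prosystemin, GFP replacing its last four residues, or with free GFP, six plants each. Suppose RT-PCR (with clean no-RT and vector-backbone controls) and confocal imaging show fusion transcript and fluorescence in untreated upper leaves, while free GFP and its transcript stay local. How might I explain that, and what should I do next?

The most likely explanation is that the prosystemin sequence makes the fusion mRNA mobile, probably through the phloem, and that it is translated after reaching the upper leaves. The protein might travel too, so the next job is to separate RNA movement from protein movement.

Free GFP and its transcript stay local despite the same promoter and delivery, which points to something in the prosystemin sequence. The clean no-RT and backbone controls argue against contaminating DNA or migrating Agrobacterium. Seeing the same result in N. benthamiana suggests that the transport machinery is not peculiar to tomato.

You might wonder whether replacing the last four residues prevents systemin from being cut out, since the peptide lies immediately before them. It could affect that cleavage, but your explanation doesn't depend on it. RT-PCR detects the transcript whatever happens to the protein, and GFP fluoresces whether it is attached to the whole precursor or to a fragment. Processing would matter only for a claim about the mature peptide, and movement of the RNA stands either way.

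Next, infiltrate a non-translatable version of the fusion. If its RNA still reaches the upper leaves, movement does not require the encoded protein. Then make deletions and a synonymously recoded prosystemin sequence to locate the mobility signal, and test whether the smallest active segment can carry the otherwise local GFP transcript. If a recoded RNA stays local and distant fluorescence disappears, despite comparable expression in the infiltrated leaf, that is good evidence that the distant protein is made from imported RNA.

Finally, run an RT-qPCR time course on source leaves, petioles and upper leaves, and graft wild-type scions onto stably expressing stocks. Finding the fusion transcript in the scions would confirm long-distance transport independently of infiltration.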